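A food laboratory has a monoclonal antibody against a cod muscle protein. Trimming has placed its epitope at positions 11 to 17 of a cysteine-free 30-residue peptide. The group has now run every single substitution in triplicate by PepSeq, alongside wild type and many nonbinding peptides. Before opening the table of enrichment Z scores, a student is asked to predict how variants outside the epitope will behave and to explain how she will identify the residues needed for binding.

**1. What should she predict for cysteine at position 27?**

She should predict a lower Z than wild type. It is tempting to expect no change so far from the epitope, or a gain from bivalent dimers, but a lone cysteine tends to reduce PepSeq enrichment wherever it sits. The evidence covers few antibodies and the mechanism is untested, so she should measure the penalty as the median of Z(variant)/Z(wild type) across flanking cysteine variants.

**2. Will the other flanking variants match wild type?**

Many may not. Sequence context can move an individual score substantially up or down, with no consistent trend by amino acid. She should group these variants by the residue introduced and compare them with the wild-type range. Their spread shows how far Z moves while the epitope remains intact.

**3. What would identify a critical position?**

Most replacements must abolish binding. With a strongly enriched parent, a working rule is mean Z below 5 for at least 12 of 19 substitutions. Such positions should fall within residues 11 to 17. A loss with cysteine alone never establishes a contact.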